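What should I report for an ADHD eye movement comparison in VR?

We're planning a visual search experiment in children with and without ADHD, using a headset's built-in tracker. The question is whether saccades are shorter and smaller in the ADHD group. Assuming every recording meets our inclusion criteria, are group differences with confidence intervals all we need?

You also need each group's sample loss, task by task. In this kind of experiment, significant duration or amplitude differences can become inconclusive when unequal loss enters the model. It happens with everyone passing inclusion and most children missing no more than about 1% of samples.

If amounts and patterns of loss match, your plan is fine. Otherwise, give each group effect and interval twice, once unadjusted and once with the child's percentage of invalid samples as a continuous covariate. Do that even if ADHD is why the samples went missing, and whatever the covariate's p value. Whether adjustment gets you nearer the true effect is unknown, so present it as a test of sensitivity.

Don't read a weakened result as a debunking. Children with ADHD also make shorter, smaller saccades during virtual household chores when loss is similar, so the difference may well be real.

When the fits barely differ, report survival after adjustment for overall loss. When the effect shrinks considerably or becomes inconclusive, or the groups' loss ranges don't overlap, report that you cannot separate it from tracking quality.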